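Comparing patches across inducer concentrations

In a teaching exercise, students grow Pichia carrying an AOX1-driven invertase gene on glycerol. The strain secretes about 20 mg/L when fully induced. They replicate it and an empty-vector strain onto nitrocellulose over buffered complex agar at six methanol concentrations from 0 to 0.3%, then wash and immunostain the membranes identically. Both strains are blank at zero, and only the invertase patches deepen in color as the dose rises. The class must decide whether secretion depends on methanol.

These membranes can be interpreted directly. Arrange them in order of concentration, compare each invertase patch with the empty-vector patch beside it, and score it as background, faint or clear. A rising score against an unchanged control supports the conclusion that methanol induces secretion. The lowest dose giving clear, even staining is a sensible choice for later plates.

More caution is needed with strains that secrete grams per liter. Their patches can be fully dark before any methanol is added, probably because a small uninduced output collects on the membrane and drives the stain to its limit. The class strain produces only tens of milligrams per liter at best. Its blank starting point and graded color show that the assay has room to register an increase.

The students should therefore report methanol-dependent secretion, using the zero plate as the uninduced reference. As with any blot scored by eye, the result is qualitative, and a blank patch means that secretion was below the detection limit.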